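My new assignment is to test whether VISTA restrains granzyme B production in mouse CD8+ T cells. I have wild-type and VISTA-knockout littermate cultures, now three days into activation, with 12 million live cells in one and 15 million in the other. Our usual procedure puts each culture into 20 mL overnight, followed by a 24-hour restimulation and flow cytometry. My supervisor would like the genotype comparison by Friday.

This comparison only works if my wild-type cells still display VISTA. In 20 mL they would sit at 0.6 million/mL, far short of the approximately 3 million/mL needed to keep it. By tomorrow they could stain like the knockouts, and similar granzyme levels would tell me little.

Dividing each count by 3 million gives me volume ceilings of 4 mL and 5 mL. I'll distribute both into 96-well plates at 200 µL per well, which also equalizes their densities, and I'll keep that concentration through restimulation. If the medium starts to yellow, I'll exchange some and check survival.

I want VISTA stains before replating, the next day and at the final readout, with the knockout defining background. Since only one lab has supplied that threshold, spare wild-type cells will go into a series at 0.5, 1, 2, 3 and 5 million/mL to show where it lies in our hands. I won't report a lack of phenotype unless the wild type stayed positive.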